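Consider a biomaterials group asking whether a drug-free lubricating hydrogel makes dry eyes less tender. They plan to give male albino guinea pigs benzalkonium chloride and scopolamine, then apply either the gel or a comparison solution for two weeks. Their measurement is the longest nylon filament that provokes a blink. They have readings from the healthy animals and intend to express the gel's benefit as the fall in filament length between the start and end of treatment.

Place the baseline at about day 21, and keep induction running through treatment. This follows from what produces a reading.

A longer filament presses more gently, so blinking at a greater length means greater sensitivity. Induction moves that length in two directions. Around day 10, when edema and sometimes ulcers are present, it falls sharply, probably because acute injury blunts sensation. By day 21 those lesions have mostly receded despite continued exposure, and it reaches roughly 50 mm, against a normal 25–30 mm.

We can therefore write:

Observed change = treatment effect + change in the model itself.

With an early baseline, the last term includes the whole climb from numbness to hypersensitivity and can swamp any benefit. Stopping induction could add recovery to that term. Even after day 21 it tends to be positive, so estimate the effect as the change with gel minus the concurrent change with comparison solution.

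The procedure follows:

1. Obtain pre-induction readings and keep saline controls to define normal. Establish veterinary supervision and humane endpoints for worsening ulcers.
2. For animals near 350 g, instill 0.2% benzalkonium chloride bilaterally three times daily and inject 0.5 mg scopolamine hydrobromide subcutaneously four times daily.
3. Pass through the numb period without allocating groups or declaring failure.
4. On day 21, record unprovoked blinks and eyelid opening. Then reduce the filament from 60 mm by 5 mm increments until two of three touches evoke blinking.
5. Randomize once acute lesions have largely cleared, dryness persists and lengths exceed control values. Otherwise, reconsider welfare and repeat later.
6. Apply treatments on days 22–35 alongside both inducers. Confirm that comparison animals remain hypersensitive, remembering that readings stop at 60 mm.
7. Since damage also shortens the length, count a return toward normal as benefit only without corneal deterioration.

This time course has thin support from one laboratory, and the exact crossover day is unknown. If species or doses change, or induction is withdrawn, first follow slit-lamp findings and sensitivity in a pilot lasting three weeks or more.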